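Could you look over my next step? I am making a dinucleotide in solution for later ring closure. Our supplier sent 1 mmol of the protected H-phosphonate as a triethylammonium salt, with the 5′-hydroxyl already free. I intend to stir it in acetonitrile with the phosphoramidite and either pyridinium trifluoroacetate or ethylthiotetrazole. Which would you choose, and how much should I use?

Treat the salt with dichloroacetic acid and then pyridine, and leave both activators out. Although you have nothing to detritylate, salts like yours can be nearly insoluble in acetonitrile, which neither activator remedies. The treatment can get the material into solution, and the leftover pyridinium dichloroacetate probably activates the amidite.

After confirming that your protecting groups withstand acid, dissolve the batch in 12 mL of dichloromethane. Stir for 10 minutes with 180 µL of water and 12 mL of 6% dichloroacetic acid in dichloromethane. Add 1.45 mL of pyridine, concentrate, and strip three times from anhydrous acetonitrile. Skip any extraction or chromatography, which could undo the benefit.

Make sure the residue dissolves in 2.5 mL of anhydrous acetonitrile before spending amidite. Then add 1.3 mmol of it in 7.5 mL more. Allow 10 minutes for coupling, followed by 30 minutes with 3 mmol of tert-butyl hydroperoxide.

Experience here is limited. If your untreated salt dissolves readily at 0.1 M, small parallel couplings will show whether you can omit the treatment.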